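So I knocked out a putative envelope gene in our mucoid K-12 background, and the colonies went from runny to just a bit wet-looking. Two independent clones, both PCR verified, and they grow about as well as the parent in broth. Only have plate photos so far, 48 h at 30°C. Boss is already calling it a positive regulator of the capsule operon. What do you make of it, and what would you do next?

The effect is probably real, but "positive regulator" is premature, because photos can't tell you which way transcription moved. Less slime could mean less transcription, less polymer made or exported, or more of it staying on the cells. Runny colonies can mainly reflect shed colanic acid, so your knockout could even have higher expression. For an envelope protein, my first guess is an indirect effect on Rcs signalling, in either direction.

I'd do three things:

- Complement from a low-copy plasmid, with an empty-vector control. Two clones are reassuring, but both would share any polar effect. If rescue fails, check the neighbouring genes and P1-transduce the deletion into a fresh parent, since mucoid strains readily acquire suppressors.
- Measure capsule transcription with a cps-lacZ fusion or RT-qPCR for wza, plus rprA as an Rcs readout. Include the parent and an rcsB deletion, matching your plate medium at 30°C, in exponential and stationary phase. Don't discard a cloudy supernatant at harvest, as cells with anchored capsule can resist pelleting.
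- Quantify colanic acid by fucose assay on three independent cultures, normalised to OD. Boil one aliquot before spinning for total polymer, and take the clear top of an unboiled one (15,000 × g, 30 minutes) for shed polymer.

The transcription result is the quickest discriminator. If wza and rprA both fall or both rise, look at Rcs signalling. If only wza falls, look at RcsA or the promoter itself. If neither falls but total polymer does, look at synthesis or export. If the total holds up but less is shed, look at anchoring.

Freeze both clones now, and tell your boss that "needed for full mucoidy" is the claim to make once it complements.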